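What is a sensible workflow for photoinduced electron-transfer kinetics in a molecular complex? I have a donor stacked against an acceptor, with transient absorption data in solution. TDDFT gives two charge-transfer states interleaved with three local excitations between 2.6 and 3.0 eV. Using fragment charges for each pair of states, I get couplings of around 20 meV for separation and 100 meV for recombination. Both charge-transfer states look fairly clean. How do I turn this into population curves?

**Best answer:** Before making curves, recalculate that 100 meV with multistate fragment charge difference. Pairwise recombination values of tens to hundreds of meV deserve suspicion in such a congested spectrum.

Writing Δq for the donor-minus-acceptor charge matrix, the pairwise expression is:

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

The likely trouble is that other states leak into Δq₁₂, and a wide gap makes the leak count for more. For illustration, a stray 0.05 e with a 2.8 eV gap and a denominator of 1.6 produces nearly 90 meV. Even clean-looking states can have recombination couplings overstated 30- to 100-fold, and rates go as V². Expect separation couplings to rise or fall by no more than about threefold.

Here is the workflow:

1. Use an optimally tuned range-separated functional for the excited states.
2. Form one Δq matrix containing the ground state and all low-lying excitations, without omitting bright ones.
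3. Find its eigenvectors. Eigenvalues close to 0 define the neutral block, and those close to ±2 define the charge-transfer blocks.
4. Express the adiabatic Hamiltonian in that basis and diagonalize each block internally. What remains between blocks gives the couplings.
5. Enlarge the state set until these converge, particularly those to the ground state.
6. Get driving forces at relaxed geometries with state-specific solvation. Linear response can place charge-transfer states several tenths of an electronvolt too high.
7. Put Marcus–Levich–Jortner rates for every channel, plus internal conversion, into rate equations and integrate them. This assumes weak coupling and localized states.

These magnitudes rest on thin evidence, and labs report differing outcomes. Some couplings barely move, so check each of yours by recomputing it. Then compare with your transients, bearing in mind that errors in driving force or reorganization energy can also create or hide a mismatch.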